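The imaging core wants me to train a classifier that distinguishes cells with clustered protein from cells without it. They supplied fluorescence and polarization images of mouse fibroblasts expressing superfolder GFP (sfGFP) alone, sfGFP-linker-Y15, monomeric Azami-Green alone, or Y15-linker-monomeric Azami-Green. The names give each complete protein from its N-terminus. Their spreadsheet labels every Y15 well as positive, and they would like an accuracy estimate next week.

Nothing follows Y15 in the sfGFP fusion. The tag can assemble badly in that terminal position, so those supposed positives could teach my classifier the wrong answer. I will request Y15-linker-sfGFP or sfGFP-linker-Y15-HA as a replacement. The rule is thinly supported, so I want it checked against the existing fusion at similar expression, with a central-proline control.

Then I will assign labels by measurement. After subtracting untransfected background from the parallel and perpendicular images, I will calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G accounting for detector bias. A positive needs clearly lower anisotropy than its own untagged cargo, around half for sfGFP, supported by pelleting or co-precipitation.

The Azami-Green fusion has its tag in a good place, but visible puncta seem to require a cargo that self-associates. It may be clustered and look perfectly smooth. I will therefore use three classes, namely punctate, diffuse but clustered, and unassembled, and give the model the polarization channels. Accuracy can be estimated once those labels are trustworthy.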